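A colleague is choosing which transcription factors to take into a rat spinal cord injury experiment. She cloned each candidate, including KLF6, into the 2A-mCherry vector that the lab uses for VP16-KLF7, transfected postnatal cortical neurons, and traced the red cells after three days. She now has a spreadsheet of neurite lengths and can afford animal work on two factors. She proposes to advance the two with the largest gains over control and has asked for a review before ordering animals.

Neurite lengths from an overexpression assay measure the activity of the construct as built, which can be far below that of the native gene. This matters for her shortlist because KLF6-2A-mCherry can forfeit something like two thirds of the growth that untagged KLF6 provides. Its close relative VP16-KLF7 works in the same arrangement, so a healthy positive control would give no warning. She could discard a strong candidate because of its vector.

Neither bright mCherry nor a western band of the expected size would settle the matter. The cause of the loss is unknown, and leftover 2A residues, incomplete separation and reduced expression are all possible.

I recommend the following before she ranks anything.

1. Reclone wildtype KLF6 into a CMV vector with its stop codon restored, without a tag or VP16 domain. Build a matching EBFP control.
2. Supply EGFP on its own plasmid, at one part to four parts KLF6 or control, with the same total DNA throughout. She can expect about nine in ten green cells or more to express both, so reporter-only cells cost far less of the effect than the linkage can.
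3. Include neurons from around postnatal day 7, when slower baseline growth makes the benefit easier to see.
4. Immunostain for KLF6 in green cells, and adjust the ratio if overlap is poor.
5. Fix after two to three days and trace βIII-tubulin in at least 200 green neurons per condition. Compare culture means from at least three litters.
6. Run the original construct alongside and calculate retained activity from mean lengths as (linked − control)/(untagged − control). Keep that construct only if the value is near one.
7. Retest every other negative candidate untagged before dropping it.

The evidence for this penalty is narrow and its size is approximate, which makes step 6 worthwhile. Many proteins tolerate 2A, and her functionally validated constructs can stay as they are.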